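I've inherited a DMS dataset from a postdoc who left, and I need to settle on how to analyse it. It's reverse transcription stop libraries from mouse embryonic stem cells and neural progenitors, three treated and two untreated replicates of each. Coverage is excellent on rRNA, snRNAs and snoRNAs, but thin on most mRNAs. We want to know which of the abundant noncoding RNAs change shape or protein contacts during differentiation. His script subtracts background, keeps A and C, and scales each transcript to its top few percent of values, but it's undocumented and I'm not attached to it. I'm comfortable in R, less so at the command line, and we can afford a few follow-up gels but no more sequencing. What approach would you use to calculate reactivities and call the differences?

I'd calculate reactivities separately for each replicate and call differences with dStruct, a Bioconductor package that tests whether regions differ more between cell types than between replicates. Restrict it to your well-covered noncoding RNAs.

The old script's outline is reasonable, but I'd rewrite it in R:

- Count stops from the alignments with GenomicAlignments, assigning each to the base immediately 5′ of the last one copied. Treated samples should show clear A and C enrichment. Map to one representative of each RNA, since multicopy genes otherwise lose reads.
- Divide stops by the reads reaching that position (stops plus read-through), then subtract the mean untreated rate for the same cell type. Set negative values to zero.
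- Keep positions with roughly 1,000 reads or more in every library. Mask transcript ends and strong untreated stops, including those at modified rRNA bases. Use As and Cs for the main analysis, but report and compare reproducible DMS-dependent G and U stops separately, since they can also change with protein binding.
- Normalise each transcript by setting aside the top 2% and dividing by the mean of the next 8%, using the same positions throughout. Scale A and C separately, pooling across transcripts for short RNAs.

Check that replicates cluster by cell type and that reactive 18S bases are mostly unpaired. Then run dStruct in de novo mode with a minimum region length of about 11 nucleotides and 5% FDR, ranking hits by effect size. Inspect unscaled rates too, because normalisation can hide protection across a whole RNA or disguise unequal DMS uptake.

Protein contacts may affect only one or two bases, which regional tests can miss. For those, diffBUM-HMM is a good alternative that uses your untreated replicates directly and gives per-nucleotide probabilities, though it takes more setting up.

Spend the gels on your best two or three hits, comparing in-cell probing with gently deproteinised RNA from both cell types. A difference that disappears without protein suggests binding or a protein-dependent fold, while one that persists points to the RNA itself. If a hit is a U, it may be a pseudouridine, which can react more readily with DMS. That link may not hold in every RNA, so check known sites and map it with the carbodiimide CMCT in both cell types before calling it a shape change.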